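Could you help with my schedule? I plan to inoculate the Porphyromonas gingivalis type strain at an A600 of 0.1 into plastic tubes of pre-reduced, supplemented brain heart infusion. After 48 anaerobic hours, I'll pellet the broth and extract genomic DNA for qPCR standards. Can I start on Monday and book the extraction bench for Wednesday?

Your substantial inoculum made me pause, because giving a process a bigger push sometimes reduces its output. With this organism, heavy seeding can leave less biofilm on bare plastic coverslips, or none. The reason is unknown, but for that job I would start at 0.01.

That loss, though, concerns cells that must stay attached through feeding and rinsing. Your harvest has no attachment requirement, since the centrifuge collects cells straight from suspension. A starting density of 0.1 is an ordinary way to get this slow anaerobe going in broth.

Keep it at 0.1, inoculate on Monday and book Wednesday. Pellet, extract and measure the DNA as usual before diluting your standards.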